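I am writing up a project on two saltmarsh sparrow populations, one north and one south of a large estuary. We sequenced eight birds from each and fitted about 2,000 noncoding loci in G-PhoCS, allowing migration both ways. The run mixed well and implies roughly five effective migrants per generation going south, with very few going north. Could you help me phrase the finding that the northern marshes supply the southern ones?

Repeat the analysis with different seeds until you have at least three independent chains. Above roughly one migrant per generation, G-PhoCS can return different amounts of migration, and even opposite directions, from identical data. Nearly panmictic populations probably retain little record of which way lineages moved, so a chain can mix well around just one of several explanations.

For each chain, calculate Nm(A to B) = M(A to B) × θ(B) / 4, using the mutation-scaled migration rate and the recipient's mutation-scaled size. If either direction exceeds about 1, distrust both, including your small northward value. Show every run, and never pool chains that disagree.

To claim a source, also simulate sequences matching your population sizes, split time and sampling, with one-way and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10. Analyse these in replicate with your settings, checking that true directions are recovered and equal exchange does not look lopsided.

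Unless both checks succeed, write: "Estimated gene flow was high (Nm > 1), but its precise magnitude and direction are unresolved."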